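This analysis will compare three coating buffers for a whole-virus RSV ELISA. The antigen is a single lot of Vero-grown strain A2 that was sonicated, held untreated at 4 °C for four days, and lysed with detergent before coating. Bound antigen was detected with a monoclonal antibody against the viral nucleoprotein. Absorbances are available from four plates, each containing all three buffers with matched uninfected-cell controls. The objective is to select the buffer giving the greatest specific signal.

The F protein on unfixed A2 particles refolds irreversibly, leaving little prefusion F after sonication or several refrigerated days. That compromises assays that depend on prefusion epitopes. Our detector binds nucleoprotein, so F conformation does not enter the readout, and the existing lot is suitable without a new harvest or fixation. We will average replicate wells and subtract the matched uninfected control for each buffer on each plate. We will then compare buffers by analysis of variance with plate as a block, report differences with 95% confidence intervals, and select the buffer with the highest mean corrected signal.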